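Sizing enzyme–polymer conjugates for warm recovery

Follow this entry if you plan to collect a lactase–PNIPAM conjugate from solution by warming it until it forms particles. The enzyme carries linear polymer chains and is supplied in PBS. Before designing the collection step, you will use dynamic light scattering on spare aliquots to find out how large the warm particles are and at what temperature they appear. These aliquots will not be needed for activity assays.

Protein–PNIPAM conjugates in PBS form smaller particles when heated quickly than when heated slowly to the same temperature. A scan made of small steps and holds is slow heating, so its final size will not describe a rapidly warmed sample.

Why should speed matter? Fast heating possibly starts more globules, each of which ends up smaller. Alternatively, it may give sticky chains less time to merge. Neither explanation is settled, and the procedure is the same whichever holds.

1. Measure an aliquot at 25 °C for a baseline. Hold concentration constant between runs, as it is known to affect the hot size of the free polymer.
2. Heat directly to the final temperature, because pauses near the transition alter the outcome. For PNIPAM particles in water, going to 60 °C at about 13 °C/min with 30 seconds of equilibration works. If your enzyme cannot tolerate that endpoint, jump to the intended recovery temperature. Expect the particles to be larger than the cold, dissolved conjugate.
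3. Read promptly, at the same delay every time. Free PNIPAM kept at 70 °C in PBS continues to aggregate for hours, so treat a climbing conjugate reading as possible aggregation and do not wait for it to level off.
4. Run a control in water on the same schedule, to see how much drift goes with the buffer.
5. Cool to 25 °C and check for the baseline distribution. Start repeats with new aliquots, since precipitated PNIPAM takes prolonged cold storage to dissolve again.
6. Locate the transition separately, for example in 1 °C steps from 30 to 36 °C, because two endpoints cannot show it.
7. Report the achieved rate, medium, time since heating and volume or intensity weighting, since each affects the quoted size.

Design the collection step around the jump size, and specify the same heating rate for the recovery itself.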